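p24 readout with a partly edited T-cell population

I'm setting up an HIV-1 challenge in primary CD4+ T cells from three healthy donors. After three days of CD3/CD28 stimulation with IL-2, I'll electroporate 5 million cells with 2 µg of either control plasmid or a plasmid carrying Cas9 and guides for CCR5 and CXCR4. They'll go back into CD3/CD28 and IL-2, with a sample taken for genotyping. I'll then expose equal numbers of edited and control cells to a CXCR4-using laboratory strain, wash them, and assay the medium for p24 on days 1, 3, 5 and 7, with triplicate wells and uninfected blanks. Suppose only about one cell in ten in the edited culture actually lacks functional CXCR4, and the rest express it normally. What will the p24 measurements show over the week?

Let's draw 100 cells in each well. In the control, essentially all can offer CXCR4 to the virus, while in the edited well about 90 can. Losing CCR5 doesn't help against this strain, and the ten resistant cells don't shield their neighbours. So we expect the first round of infection to yield about 90% as much virus.

Could that small gap compound? With roughly two days per cycle, we get about three rounds in a week. If each is 90% as efficient, we reach about 73% of control. That is a rough figure for steadily spreading infection, and if the virus runs through most of the available targets, the gap returns towards 10%. Resistant cells may become enriched as the others die, but by then the susceptible majority has already released its p24.

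We should also ask whether cutting two genes causes enough apoptosis to mimic protection. Much of the death from plasmid electroporation is shared with the control, and plating equal viable numbers removes differences from earlier losses. To produce a severalfold drop, continuing toxicity would have to impair a substantial part of the culture. With editing this limited, that is unlikely, and viable counts during the week would reveal it.

So we expect p24 to rise strongly in both cultures along nearly overlapping curves. Day 1 will be low and similar, partly reflecting residual inoculum, followed by a clear rise through days 3 and 5 and a further rise or plateau by day 7. The edited wells should run roughly 10 to 30% lower at most, a difference easily lost in well and donor variation, while the blanks stay at background. That result would not mean the knockout cells are susceptible. To see their protection, we would need to enrich CXCR4-negative cells before challenge or compare intracellular p24 between receptor-negative and receptor-positive cells.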